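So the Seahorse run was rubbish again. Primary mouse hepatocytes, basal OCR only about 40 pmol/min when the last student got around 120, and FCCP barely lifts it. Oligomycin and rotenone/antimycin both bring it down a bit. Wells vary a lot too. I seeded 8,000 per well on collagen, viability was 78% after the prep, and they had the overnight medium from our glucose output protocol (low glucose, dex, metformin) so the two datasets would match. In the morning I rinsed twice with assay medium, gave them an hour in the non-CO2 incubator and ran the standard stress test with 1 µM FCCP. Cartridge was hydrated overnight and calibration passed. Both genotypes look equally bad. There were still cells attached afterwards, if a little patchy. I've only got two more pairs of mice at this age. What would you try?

I'd take the metformin out of the overnight medium. It inhibits complex I, accumulates in hepatocytes and leaves slowly, so two rinses and an hour may well not clear it. That fits low basal OCR and a weak FCCP response in both genotypes.

Before using either remaining pair, run one plate from a spare wild-type mouse:

1. Compare overnight medium with and without metformin, plus the last student's medium if different. Recovery without metformin confirms the cause.
2. Try 8,000 and 12,000 viable cells per well, assuming a 96-well plate. Patchiness probably explains the scatter, and hepatocytes settle fast, so remix before every row. Normalise to nuclear counts afterwards.
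3. Titrate fresh FCCP at 0.5, 1, 2 and 4 µM. Check that the assay medium has 10 mM glucose, 1 mM pyruvate and 2 mM glutamine at pH 7.4, since limited substrate also flattens the response.
4. Aim for at least 85% viability, using a Percoll spin if needed, as marginal preps attach poorly.

If OCR stays low without metformin, suspect the prep and try assaying 4 to 6 hours after plating.

To keep the datasets matched, split each remaining prep between Seahorse and glucose output, with and without metformin. Check that protocol too, because metformin suppresses glucose output and may have been meant for one treatment arm only.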